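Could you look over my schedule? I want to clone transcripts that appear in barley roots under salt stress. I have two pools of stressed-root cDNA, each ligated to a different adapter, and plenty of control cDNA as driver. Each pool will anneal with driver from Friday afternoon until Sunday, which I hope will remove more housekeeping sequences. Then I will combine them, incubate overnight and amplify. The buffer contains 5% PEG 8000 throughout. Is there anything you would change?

Only duplexes carrying both adapters amplify exponentially, and they must form from strands still unpaired when you combine the pools. By Sunday, annealing will have nearly stalled, and pooling in the same buffer will not restart it. Beyond roughly 18 hours at constant PEG, you risk getting no library at all. Keep the weekend incubation, but drive the second step with more PEG.

On Friday, mix 10 ng of each root tester with 600 ng of driver in its own 5 µl reaction at 5% PEG. Denature under oil and hold at 68 °C for about 45 hours.

On Sunday, combine them without denaturing and add 2.5 µl of 55% PEG to the 10 µl. This gives 15% and raises the effective strand concentration. Incubate for 24 hours, dilute, fill in the ends and run nested suppression PCR.

These timings come from mammalian material, so confirm that barley gives product and that a known stress-specific transcript is enriched. If you cannot add PEG, cut the first incubation to about 8 hours and accept weaker enrichment.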